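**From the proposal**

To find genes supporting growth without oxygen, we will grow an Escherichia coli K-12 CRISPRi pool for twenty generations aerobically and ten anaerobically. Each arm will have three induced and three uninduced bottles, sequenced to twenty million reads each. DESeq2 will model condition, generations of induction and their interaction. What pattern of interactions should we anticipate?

**Colleague's comments**

Entering duration as a linear term dictates the response's shape. Whatever a dictated shape leaves out is taken up by the remaining coefficients. Perfusion MRI offers an example: give cerebrospinal fluid no term, and its signal is counted as grey matter blood flow.

Your interaction is the coefficient likely to receive any curvature. Alongside real fermentation genes, anticipate possible false hits that track depletion strength. Levelling off would make them anaerobic, and delayed knockdown aerobic. The design doesn't tell us which.

A linear covariate is not reliably sufficient, so add a plot of aerobic against anaerobic log2 fold changes. Should it depart from a straight slope of two, convert abundances to strain doublings, align all six induced samples by cyclic LOESS, and convert back to counts before DESeq2. Replot, keeping generations as the exposure if the slope is two, and switching to an induction indicator if it is near one. Ribosomal genes should then rarely be hits.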